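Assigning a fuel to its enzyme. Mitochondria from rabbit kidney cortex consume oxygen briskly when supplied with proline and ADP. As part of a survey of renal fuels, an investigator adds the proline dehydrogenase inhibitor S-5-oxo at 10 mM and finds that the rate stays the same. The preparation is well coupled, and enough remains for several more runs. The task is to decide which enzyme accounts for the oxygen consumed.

Proline dehydrogenase remains the leading candidate. S-5-oxo can miss the enzyme altogether: in mice, this dose slows proline respiration in liver mitochondria yet spares it in kidney, although tetrahydro-2-furoic acid (THFA) inhibits both. Run fresh chambers with 2 mM ADP and 5 mM proline, omitting other fuels, and compare vehicle with 2, 5 and 10 mM THFA. Keep proline fixed, since it competes with the inhibitor. A graded decline implicates the enzyme whatever S-5-oxo did. The mouse pattern may not transfer to rabbits, so confirm inhibition by assaying the enzyme in permeabilized cortex mitochondria.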